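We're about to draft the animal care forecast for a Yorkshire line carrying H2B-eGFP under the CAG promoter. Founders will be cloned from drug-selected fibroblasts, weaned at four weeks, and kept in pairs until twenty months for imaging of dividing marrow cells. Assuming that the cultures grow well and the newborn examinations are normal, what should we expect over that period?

The part I'd question is lifelong, high-level production of something cells normally make in measured amounts. An imbalance of that sort can be bearable for weeks and damaging over months. Your cultures and newborns test only brief exposure to extra histone, so a forecast based on them will be too optimistic.

Expect a serious risk of lameness, tremor and ataxia at three to five months, with axonal degeneration and euthanasia long before twenty months. That course is known for CAG-H2B-eGFP pigs, and probably reflects overexpression.

I would redesign now. Put a promoterless IRES-H2B-eGFP into the 3′ untranslated region of one ACTB allele, and verify both junctions and the remaining wild-type copy. The nuclei will be about half as bright, still easily imaged, and this design produces healthy adults that breed. Write regular gait checks into the forecast, continuing well past five months in founders and offspring.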